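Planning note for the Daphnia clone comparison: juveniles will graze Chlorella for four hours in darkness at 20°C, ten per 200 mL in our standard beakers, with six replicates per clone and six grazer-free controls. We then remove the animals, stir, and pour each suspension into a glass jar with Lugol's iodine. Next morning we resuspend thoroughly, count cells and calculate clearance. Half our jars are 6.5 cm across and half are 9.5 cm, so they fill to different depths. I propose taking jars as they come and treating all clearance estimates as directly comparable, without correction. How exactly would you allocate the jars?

Clearance is calculated from the ratio of algal concentrations in control and grazed suspensions, together with volume, time and animal number. Vessel depth could affect grazing through algal settling or animal position, but all grazing here occurs in identical beakers. The jars enter only after the animals have gone, so they could matter only by changing the count between fixation and subsampling.

A 200 mL sample stands about 6.0 cm deep in a narrow jar and 2.8 cm in a wide one. Chlorella will settle out sooner in the wide jar, which would matter if supernatant were withdrawn or settled cells were counted in place. Thorough resuspension erases that difference and restores the same concentration in either shape.

Adhesion to glass could survive mixing, so the wetted area deserves a calculation. Floor plus wall comes to about 156 square centimetres in the narrow jar and 155 in the wide one. The wide jar has more floor for cells to rest on, but one night followed by thorough mixing gives little reason to expect appreciable differential loss. Its larger liquid surface should also matter little for evaporation or iodine loss with ordinary capped storage. The same Lugol's dose stops growth in both, and Chlorella has a robust wall that preserves well.

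No credible route remains for jar diameter to bias the clone comparison appreciably, and confidence in that reading is high. Take the jars as they come, for grazed samples and controls alike, and compare the clearance estimates directly without a jar correction.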